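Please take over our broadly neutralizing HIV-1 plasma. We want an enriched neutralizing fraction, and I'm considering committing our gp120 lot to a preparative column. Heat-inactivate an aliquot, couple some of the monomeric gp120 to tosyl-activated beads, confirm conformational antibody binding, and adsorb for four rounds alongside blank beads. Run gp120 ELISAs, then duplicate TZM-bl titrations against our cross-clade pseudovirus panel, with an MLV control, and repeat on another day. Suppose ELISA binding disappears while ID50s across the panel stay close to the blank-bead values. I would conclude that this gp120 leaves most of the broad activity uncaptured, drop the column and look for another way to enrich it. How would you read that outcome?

Unchanged neutralisation could simply mean that the beads filled up, so let us start with capacity. Plasma holds roughly 10 mg/mL IgG, of which perhaps a few hundred micrograms per millilitre bind gp120. That could saturate one portion of beads, but we have four rounds, and saturation would leave ELISA binding behind. Its disappearance argues that capacity was sufficient.

Could a rare, potent gp120 binder survive below detection? As a rough example, an ID50 of 300 from an antibody active at 0.01 to 0.1 micrograms per millilitre requires 3 to 30 micrograms per millilitre in plasma. At a 1:100 ELISA dilution, we would have 30 to 300 nanograms per millilitre, which is normally detectable. An antibody that dissociates quickly could escape both beads and ELISA, but it would probably wash off a column of the same protein too.

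Coupling might damage or mask epitopes. The conformational antibody check argues against widespread damage, and antibodies to sites hidden only on the beads should still appear in the ELISA. Leached gp120 could mask ELISA binding, but any neutralising antibodies it occupied should also lose activity. After dilution to the ID50, trace gp120 is unlikely to block enough CD4 to replace that loss. Blank beads account for dilution and nonspecific losses, while a negative MLV control would argue against toxicity or antiretroviral drugs.

Finally, we can set the expected effect against assay resolution. Removing half the activity would lower ID50s about twofold, and removing 80% would lower them fivefold. We could miss a captured minority, but would hardly miss a large majority across the panel on two days.

I would read the outcome as you do, drop the column and seek another enrichment method. I am quite confident that the risk of abandoning a useful column is low, with the conclusion applying, as you framed it, to this particular gp120.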